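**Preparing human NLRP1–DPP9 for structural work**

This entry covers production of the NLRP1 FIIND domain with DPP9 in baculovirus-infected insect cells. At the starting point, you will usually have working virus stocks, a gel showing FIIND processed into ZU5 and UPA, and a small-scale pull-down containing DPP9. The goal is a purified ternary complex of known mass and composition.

1. **Express extra UPA from its own virus.** This matters most, because cleaved FIIND stays tightly assembled and releases too little UPA to occupy DPP9's active site. Join SUMO directly to residue 1213, so that cellular proteases uncover the native N-terminus.
2. **Coinfect with DPP9 and cleavable GST–FIIND (1064–1376).** Choose M1184V, since wild type largely forms uncleaved oligomers.
3. **Capture on glutathione resin, remove GST, and gel-filter.** Discard void and oligomer fractions, which can also carry DPP9.
4. **Prepare a control lacking SUMO–UPA.** Weak binary binding also produces pull-down and coelution, so neither proves ternary assembly.
5. **Run both samples on SEC–MALS at 0.5–1 mg/ml.** Dilution separates the binary complex, leaving DPP9 dimer at 190–200 kDa.
6. **Fit each part of the three-virus double peak separately.** Averaging would obscure the leading species. Its expected 250–265 kDa is consistent with one FIIND and one UPA per dimer.

Results differ among laboratories, and overlapping peaks make the stoichiometry an inference. Verify that your heavier species depends on added UPA before using the batch.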